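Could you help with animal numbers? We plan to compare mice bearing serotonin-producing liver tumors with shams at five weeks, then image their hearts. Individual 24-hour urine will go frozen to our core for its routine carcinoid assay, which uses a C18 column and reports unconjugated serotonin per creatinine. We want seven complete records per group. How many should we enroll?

Numbers only help if the marker can respond, so I first looked for a conversion standing between the activity and the signal. Anything that bypasses such a step goes unseen. Carcinoid urine tests often measure the metabolite 5-HIAA, which can stay flat in mice with remodeling valves, possibly because serotonin is cleared another way. Labs disagree about that, so people relying on it should check it against serotonin.

Your core, however, measures the hormone itself, leaving no conversion to bypass. Go ahead with its routine assay. Enroll about ten mice per group to cover deaths, failed collections and imaging artifacts, and compare ln(serotonin/creatinine) with your concurrent shams.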